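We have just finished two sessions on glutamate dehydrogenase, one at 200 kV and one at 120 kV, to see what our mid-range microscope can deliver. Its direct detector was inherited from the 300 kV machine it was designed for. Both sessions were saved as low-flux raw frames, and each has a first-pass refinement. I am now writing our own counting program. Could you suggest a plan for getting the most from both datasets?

The detail that stands out is a 300 kV sensor receiving much slower electrons. Expect broad events from roughly one electron in ten at 200 kV and one in four at 120 kV. Conventional centroiding misplaces them, apparently because backscatter leaves dim charge away from the impact. Their hottest pixel is a safer marker, yet using the full shape is best.

Have your program correct gain, apply a threshold and measure the area N of each connected event. When N is below five, it should output the sub-pixel centroid. Otherwise, it should write 1/N into all N pixels, so that doubtful positions add less high-frequency noise.

Five is provisional, as it derives from one camera type. At each voltage, make equal-count maps by event area with shared particles and alignments, and switch rules where the half-map Fourier shell correlation (FSC) deteriorates abruptly.

Next, using all events and frozen alignments, plot 2FSC/(1 − FSC) relative to pure centroiding. The 120 kV session should gain most. Finish by processing both afresh from motion correction.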